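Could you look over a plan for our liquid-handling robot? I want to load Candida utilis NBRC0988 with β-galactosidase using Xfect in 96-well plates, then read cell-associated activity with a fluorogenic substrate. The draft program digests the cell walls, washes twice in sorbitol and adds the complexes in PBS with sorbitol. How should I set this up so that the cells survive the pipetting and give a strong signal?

Delete the digestion. Xfect gets active β-galactosidase into walled C. utilis, and fragile spheroplasts give about the same total activity, counting surface-bound enzyme. Supply the robot with cells harvested below OD600 1, in salt-free 10 mM MES, pH 6.0. Expect roughly two and a half times the standard PBS signal. Premix enzyme and Xfect for 30 minutes, incubate with cells for an hour at 30°C, and wash.

I would reconsider if equal cell numbers, transfected in the same osmotically supported buffer, showed clearly more trypsin-resistant activity in spheroplasts. Short of that, program the robot for intact cells.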